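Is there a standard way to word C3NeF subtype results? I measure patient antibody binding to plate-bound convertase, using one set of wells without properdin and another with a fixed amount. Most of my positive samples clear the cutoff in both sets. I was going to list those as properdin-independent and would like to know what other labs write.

Write "subtype undetermined" and give both readings. Properdin-inhibited antibodies can clear both cutoffs too, and even independent antibodies lose some signal.

To name a subtype, measure convertase persistence in a two-step hemolytic assay with properdin active and blocked, reading each arm when its normal control has decayed to background. Independent antibodies exceed healthy-donor cutoffs in both arms, dependent ones only with active properdin, and inhibited ones only after blockade. Then repeat your ELISA across 0–4 µg/mL properdin, preferably higher. Inhibited binding tends to halve sooner, but no threshold is validated, so include functionally typed references.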